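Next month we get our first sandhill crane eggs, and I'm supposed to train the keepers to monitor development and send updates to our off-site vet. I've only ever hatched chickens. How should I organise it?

Build it around weighing, because crane shells are thick and blotched and candle poorly. Expect about 30 days' incubation at 37.5°C, adjusting humidity towards 13 to 17% weight loss.

Have keepers weigh to 0.1 g twice weekly, plot against a target line and photograph the air cell, candled from the blunt end. These shells can hide vessels, so judge the cell's border: from mid-incubation, sharp suggests alive and blurred suggests dead or infertile. This is unproven in cranes, so check it against eggs that hatch. From about day 20, check for twitching on a flat, level surface with padded edges. A still or doubtful egg stays in for rechecking.

Keep one shared sheet per egg, sent to the vet after each weighing. Agree triggers for a same-day call, such as smell, weeping, cracks, incubator failure or a stalled hatch.

Spend this month rehearsing on chicken eggs, signing off each keeper, and download the free manual Cranes: Their Biology, Husbandry, and Conservation.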